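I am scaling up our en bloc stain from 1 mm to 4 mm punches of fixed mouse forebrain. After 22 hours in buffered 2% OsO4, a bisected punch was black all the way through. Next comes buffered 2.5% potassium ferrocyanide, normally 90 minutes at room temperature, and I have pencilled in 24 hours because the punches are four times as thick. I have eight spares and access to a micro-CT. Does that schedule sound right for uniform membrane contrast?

Treat 24 hours as one candidate. The square law estimates how osmium gets in, but ferrocyanide can also take osmium out, so the periphery may fade before the centre benefits. Very long exposure at room temperature can even break the tissue apart. Staying at 90 minutes is no solution, since that can leave gradients at only 2 mm.

There is no agreed cutoff, and evidence on when damage begins is thin. Some labs encounter it beyond roughly 12 hours, although 17–22 hours followed by additional osmium can give excellent 2 mm blocks.

Look first for a validated protocol covering your sample, and use it from beginning to end. One for mouse hemispheres and whole brains combines long rinses with 48–72 hours of ferrocyanide at 4 °C. Those hours must not be transferred to room temperature. If nothing fits, use your spares.

1. Repeat the osmication that you have shown reaches the centre.
2. Remove punches from ferrocyanide after 90 minutes and after 6, 12, 18 and 24 hours. Hold all subsequent processing constant, further osmium included.
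3. Immobilise another punch in a sealed vial of the solution and collect a projection roughly every minute. After correcting for illumination and the bath's absorption, plot the signal against depth and time.
4. Measure its height throughout. Shrinking 2% in all directions adds about 6% to density without any new metal.
5. Most importantly, examine each punch's periphery and centre by electron microscopy, because X-rays cannot establish membrane contrast. A washed-out border, pale tissue around vessels or a friable surface points to overexposure. An indistinct core points to underexposure. Use the earliest satisfactory time.

Should none pass, each fallback has a price. Premixed osmium and ferrocyanide leaves a dense band several hundred micrometres deep and shrinks height by about 5%. Adding 6–11% formamide evens the stain but swells height by 10–15%. A separate 2.5% ferricyanide bath appears to avoid washout, though you would need to test its contrast.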